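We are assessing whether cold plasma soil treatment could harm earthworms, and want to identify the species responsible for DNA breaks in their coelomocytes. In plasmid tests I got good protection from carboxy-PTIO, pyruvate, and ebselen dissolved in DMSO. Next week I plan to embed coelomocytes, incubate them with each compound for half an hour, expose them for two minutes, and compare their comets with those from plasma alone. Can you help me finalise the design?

The most valuable addition is a set of slides that receive each compound but never see plasma. Reagents that are safe for plasmid can break DNA in cells, which have membranes, metabolism and nucleases. Carboxy-PTIO alone can push lymphocyte comet scores to about 60%, where they remain after exposure. Your design would read that as failure to protect. The figure rests on limited evidence, and the compound appears harmless or protective in some other systems, so find out what it does to coelomocytes.

1. Test every compound and every solvent on unexposed cells, using next week's concentrations, agarose, incubation time and temperature. Include buffer and a positive control such as hydrogen peroxide. Watch the ebselen vehicle, because concentrated DMSO harms cells and can dissolve the gel.

2. Wherever damage exceeds buffer by more than replicate variation, use less reagent or a shorter incubation, then verify that it still protects plasmid. Replace anything that cannot be both harmless and effective.

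3. Expose cells with scavenger and with matched vehicle for zero and several longer times, staying below the scoring ceiling. Do at least three independent experiments.

4. Plot uncorrected scores. A high, level line points to reagent damage. A normal start with a gentler climb shows protection. A line that tracks the vehicle throughout shows no protection, and only that pattern justifies investigating uptake, depletion or an uninvolved target.

5. Where starting values are low and similar, calculate protection as 1 − (S − S₀)/(V − V₀). Here S and V are the exposed scavenger and vehicle scores, and S₀ and V₀ are their unexposed scores. Never apply this to a high, level line, which would come out as perfect protection.

6. Back each assignment with an unrelated scavenger or a direct measurement.

If a compound never gives a clean baseline, report its target's role in coelomocytes as undetermined because of reagent damage, and confine its plasmid result to naked DNA.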